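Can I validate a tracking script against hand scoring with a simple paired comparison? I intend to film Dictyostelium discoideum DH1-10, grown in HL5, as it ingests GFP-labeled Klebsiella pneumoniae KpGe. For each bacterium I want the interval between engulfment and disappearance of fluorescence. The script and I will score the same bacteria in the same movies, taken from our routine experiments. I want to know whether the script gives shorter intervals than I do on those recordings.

Each interval comes from two calls on a movie: the frame in which a bacterium enters the amoeba and the frame in which it goes dark. Its length therefore reflects both the cell's behavior and the scorer's judgment.

The cell's contribution matters when you compare separately grown cultures. DH1-10 harvested from HL5 at 2–5 × 10⁶ cells/mL extinguishes half its ingested KpGe in roughly a quarter of an hour, whereas a few minutes is expected of sparse cultures. That is why comparisons between lines need matching harvest densities.

You are scoring each event twice, however. Whatever set its true duration is identical for you and the script, so culture history cannot pose as a difference between scorers. Your paired comparison is right.

Score without seeing the script's answers, subtract your interval from its interval for each bacterium, and plot that difference against the mean of the two. Summarize the differences by movie, and tally missed or unfinished tracks separately. Adopt the script if the disagreement is small enough for your routine work.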